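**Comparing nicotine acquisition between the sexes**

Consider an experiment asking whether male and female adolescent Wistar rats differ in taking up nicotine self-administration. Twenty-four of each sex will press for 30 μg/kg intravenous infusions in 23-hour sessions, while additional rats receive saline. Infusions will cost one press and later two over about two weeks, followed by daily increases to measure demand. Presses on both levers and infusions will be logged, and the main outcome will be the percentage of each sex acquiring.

The usual approach is to classify rats at the end of training and discard every failure, which lets the scoring date decide who counts. Some adolescent rats take considerable nicotine at one or two presses per infusion without reliably favoring the active lever, then discriminate during escalation. Spontaneously hypertensive rats pass less often than Wistar rats early on, but including late discriminators narrows that gap until it is no longer clear. Whether a sex comparison shifts too is something to check within the experiment.

Begin by fixing a cutoff for substantial intake and a window for scoring preference during escalation. Neither has an established value. The saline limit described next is a starting point for the cutoff, to be adjusted to the preparation.

At the end of training, take the latest three consecutive sessions. Calculate the upper 95% confidence limit of mean saline infusions for those sessions. A rat acquires early if its mean infusions exceed that limit and its active-to-inactive press ratio averages at least 2:1.

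Next comes the step that matters most. Send into escalation both the rats that pass and those with substantial intake that miss only the ratio. Any of the latter reaching 2:1 in the chosen window are late acquirers, and their data belong in the demand analysis.

For each sex, calculate two percentages:

- Early percentage = 100 × early acquirers ÷ rats tested.
- Extended percentage = 100 × (early + late acquirers) ÷ rats tested.

Take the female-minus-male difference for each. Equal differences mean the rule does not affect this comparison. If they differ, remember that giving only failures another chance can add passes but never remove any, and that a gap losing significance may not have closed.

Present the two percentages as answers to who acquires early and who qualifies with further testing, and place intake for all males and females beside them.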